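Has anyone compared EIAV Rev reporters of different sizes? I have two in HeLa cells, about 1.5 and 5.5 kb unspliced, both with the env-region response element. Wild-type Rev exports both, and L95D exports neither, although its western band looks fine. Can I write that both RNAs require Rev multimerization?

Not yet. L95D damages nuclear localization along with multimerization, and a western won't reveal that. It fails even on transcripts that cope with poor self-association.

Repeat with an SV40 nuclear localization signal on the mutant's C-terminus, and confirm its location by immunofluorescence. Expect incomplete rescue, so don't interpret small drops. Alternatively, use E109K (specifically lysine), which is normally localized but retains some association.

Your smaller RNA may recover while the larger stays impaired, because dependence generally increases with length. Give each its own verdict. If both remain inactive, suspect a general protein defect.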